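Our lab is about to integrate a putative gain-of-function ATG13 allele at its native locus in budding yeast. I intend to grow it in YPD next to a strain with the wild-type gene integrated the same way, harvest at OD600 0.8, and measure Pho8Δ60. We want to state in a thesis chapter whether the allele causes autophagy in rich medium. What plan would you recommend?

A quick verdict of "inactive" from similar readings could be wrong, since dividing cells can show little reporter activity despite constitutive autophagy. Unless the mutant is reproducibly higher, add an arrest before writing that sentence.

Set both log-phase strains to OD600 0.3 and compare them after four hours with 200 mM hydroxyurea, added from fresh 2 M stock. Include drug-free and nitrogen-starved aliquots, and monitor growth.

This treatment sharply raises the signal from plasmid-borne Atg13-44A while wild type stays low. Success with an integrated allele in YPD is not established. Fast division might mask activity there, or the medium or gene dosage might really reduce autophagy.

If only your mutant responds, verify that it needs Atg17 and not Atg19, and describe the result as autophagy under hydroxyurea. Less dilution by growth is the favored explanation, but the drug may contribute, so the value is no measure of untreated flux. If wild type responds too, set the comparison aside as confounded. If neither responds despite slower growth and a working starvation control, write that no induction was detectable under the conditions tested.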